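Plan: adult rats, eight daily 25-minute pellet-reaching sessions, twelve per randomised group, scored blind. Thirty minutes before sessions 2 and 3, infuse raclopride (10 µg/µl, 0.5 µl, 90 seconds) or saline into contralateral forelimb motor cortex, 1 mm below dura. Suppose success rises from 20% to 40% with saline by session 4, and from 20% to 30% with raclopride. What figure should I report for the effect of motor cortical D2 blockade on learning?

Cannulation, handling and infusion volume are shared between groups and should cancel. Drug action outside motor cortex would not, so spread to striatum or prefrontal cortex deserves consideration. However, 0.5 µl should remain concentrated within roughly a millimetre of the tip, with the striatum deeper and beyond white matter. Even complete absorption of the 5 µg gives only about 0.017 mg/kg in a 300 g rat, a low systemic dose. Remote action is unlikely to halve the improvement.

Only the treated rats practise under a drug that could slow reaching. Session 4 falls about a day after the last infusion, however, when short-acting raclopride should have cleared. Lost practice would matter only if they made substantially fewer reaches in sessions 2 and 3, which the session records will show.

The figure to report is a 10 percentage point smaller gain by session 4, with its confidence interval: 10 points with raclopride against 20 with saline, or about 50% less improvement. This reasonably reflects impaired early acquisition after motor cortical D2-type receptor blockade during two sessions. Sessions 5 to 8 will show whether the rats catch up.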